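A control that produces some of the treatment's effect conceals that much of it. In narcoleptic mice, a brainstem implant and an infusion of drug-free fluid can almost eliminate episodes of sudden immobility, perhaps through stress. Any further suppression by a drug becomes very hard to detect.

In nematodes, mirror-image glucose is fed as a supposedly inactive match for ordinary glucose. It sometimes provokes the same response, so a real sugar effect is written off unless water and an unrelated solute are tested too.

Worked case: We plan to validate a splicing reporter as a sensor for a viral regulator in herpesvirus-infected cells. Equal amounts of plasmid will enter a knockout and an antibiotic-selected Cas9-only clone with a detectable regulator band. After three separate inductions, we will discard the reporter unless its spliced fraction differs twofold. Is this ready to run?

Like the infused mouse and the mirror-image sugar, the selected clone is trusted without an untouched comparison. If it already lacks most of the regulator, a sensor that works at normal levels could be thrown away.

The plan needs one more check. Evidence from a single line shows that selected controls can fall far below parental expression while keeping their band and essential function. Induce several alongside parental cells, and measure the protein against parental lysate dilutions on one blot. Test the reporter in a clone near the parental level, and in parental cells, before rejecting it.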